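# Getting a tagged tubulin to label root microtubules

When you build a fluorescent tubulin reporter for live imaging, good labelling in one tissue does not guarantee it in another. In Arabidopsis, wild-type β-tubulin TUB4, tagged with GFP and expressed from its own promoter, labels cortical microtubules in shoots but stays cytosolic in roots. The pattern recurs across independent lines, so the usual design can pass a shoot screen and still miss the root arrays. Replacing Thr166 with alanine (T166A) gives strong root labelling.

## Why it happens

The kinase NEK6 phosphorylates Thr166 in vitro. Phosphorylation probably keeps the wild-type fusion out of root microtubules, with T166A escaping that control. The labelling gain holds whatever the mechanism.

## What to do and how to check

1. If an existing fusion fails in roots, stain sibling roots with anti-tubulin antibody. Diffuse GFP despite intact stained arrays points to poor incorporation. Little GFP signal points instead to an expression problem.
2. Introduce T166A into full-length TUB4 cDNA. Use alanine, because aspartate (T166D) does not improve labelling.
3. Express it with N-terminal GFP in pGWB6, replacing the 35S promoter with the 1535 bp upstream of the TUB4 start codon. GFP-TUB4 driven by 35S can suppress seedling growth and survival.
4. Image the root cells you intend to study alongside the wild-type fusion. Expect strongly labelled filaments, though not necessarily a background-free image.
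5. With the TUB4 promoter, T166A plants show no obvious growth or shape defects, but check for subtler effects. Compare root elongation and twisting with untransformed plants, and validate dynamics against an independent marker before reporting rates.

## How far it reaches

Other GFP-tubulin reporters can also incorporate poorly into root microtubules. The fix works for N-terminally tagged TUB4 in Arabidopsis Columbia, expressed alongside the endogenous tubulins. Although Thr166 is conserved in β-tubulins, don't assume that the fix carries over to other isotypes, tags or species.

## When the usual approach is still right

Wild-type GFP-TUB4 does label shoot microtubules, though less strongly than T166A. A fusion that already gives clear root filaments needs no change. If you do not need live cells, antibody staining shows root microtubules without any modified tubulin.

## The decision

Judge the reporter in the tissue you will study. For live imaging of Arabidopsis roots with GFP-TUB4, build the T166A version under the TUB4 promoter.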